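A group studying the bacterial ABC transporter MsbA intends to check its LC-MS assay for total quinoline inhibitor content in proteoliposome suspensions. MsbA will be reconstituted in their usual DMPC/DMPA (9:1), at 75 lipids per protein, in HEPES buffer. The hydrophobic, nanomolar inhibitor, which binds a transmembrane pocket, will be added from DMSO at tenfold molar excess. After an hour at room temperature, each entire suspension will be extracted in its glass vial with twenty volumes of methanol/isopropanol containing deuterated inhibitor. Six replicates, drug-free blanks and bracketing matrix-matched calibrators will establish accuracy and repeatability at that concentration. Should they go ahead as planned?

At tenfold molar excess, most of the inhibitor cannot be in the MsbA pocket. A hydrophobic compound will distribute the remainder among the bilayer, the buffer, the glass and possibly small aggregates. With only 7.5 lipids per inhibitor molecule, membrane loading could be substantial. That would complicate a binding measurement, but total content includes all these pools.

Does the state of the lipid matter? DMPC melts near 24 °C, and DMPA raises the transition, so at room temperature the membranes may be largely in the gel phase. This could slow partitioning, alter the transporter's conformation or leave binding incomplete after an hour. None of those changes the amount of inhibitor in the vial, and the bilayer will not survive extraction.

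Could any material escape the measurement? There is no pelleting, washing or subsampling before solvent is added, so uneven suspension and discarded supernatant are not routes of loss. Extracting in the original vial also exposes drug on the wall to solvent. Twenty volumes gives about 95% alcohol, which should disperse the lipid, denature MsbA and dissolve the inhibitor. Nanomolar affinity depends on a folded pocket, so it gives little reason to expect a noncovalent ligand to stay bound. The deuterated standard would not correct for drug trapped in precipitated protein, but appreciable trapping is unlikely in so much solvent, and the specifically bound pool is only a tenth or a fifth of the dose.

Ion suppression by HEPES and phospholipids is the more plausible analytical risk. The deuterated inhibitor should experience nearly the same suppression, and matrix-matched calibrators cover the residual difference if deuteration shifts its retention slightly. Drug-free blanks will reveal interfering signals, while bracketing avoids extrapolation.

Finally, is the claim proportionate to the design? Six replicates against a known addition can reasonably assess accuracy and repeatability at one concentration in this matrix. The group is claiming neither occupancy nor performance across a wider range.

They should run the assay check as written.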